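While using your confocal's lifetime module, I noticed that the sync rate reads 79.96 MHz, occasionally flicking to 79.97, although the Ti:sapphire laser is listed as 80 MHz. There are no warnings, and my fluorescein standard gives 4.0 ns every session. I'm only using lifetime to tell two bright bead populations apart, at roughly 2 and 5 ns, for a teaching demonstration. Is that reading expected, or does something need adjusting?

Yes, that reading is expected, and nothing needs adjusting. The 80 MHz figure is nominal. A Ti:sapphire laser's actual repetition rate is set by its cavity length, and 79.96 MHz is only 0.05% below the listed value. The flicker in the last digit is just counter rounding or slight thermal drift. The electronics time each photon against the actual laser pulses, and your steady 4.0 ns for fluorescein is just what it should be.

Beads at 2 and 5 ns will separate easily with your current setup. For a clear demonstration:

1. Show each population alone, then the mixture, with the colour scale fixed at about 1 to 6 ns so that the colours mean the same thing in every image.
2. Keep the count rate on the beads within the module's recommended limit, since bright samples can cause pile-up and read short. About 1% of the sync rate, or 800,000 counts per second, is a conservative target.
3. Collect a few hundred photons per bead pixel, which is plenty for two distinct peaks in the lifetime histogram.
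4. If you fit the decays, select the incomplete decay option. Pulses arrive every 12.5 ns, when a 5 ns decay is still at about 8% of its peak. The quick preview may read those beads a little short for the same reason, without spoiling the separation.

Try showing the intensity image first and asking the students to guess which beads are which before you switch on the lifetime colours.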